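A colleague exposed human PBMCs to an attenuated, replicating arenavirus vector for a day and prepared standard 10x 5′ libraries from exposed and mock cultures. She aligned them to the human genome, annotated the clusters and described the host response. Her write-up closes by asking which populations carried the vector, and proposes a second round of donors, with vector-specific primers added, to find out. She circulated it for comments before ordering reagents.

Libraries like these form when oligo-dT primes reverse transcription inside each droplet. Although that primer is meant for poly(A) tails, which arenaviruses lack, it readily copies LCMV and Pichinde vector RNA too. The mechanism is unsettled. Her sequencing files probably hold the answer already, but a human-only alignment gave the vector reads nowhere to map.

I would postpone the order. She should append the NP, GP, L, Z and transgene coding sequences as annotated genes and realign everything, mocks included. Any detected vector gene makes a cell positive. She can then tabulate positives over total cells by donor and cell type, with depth-normalized NP among positives alongside. At a multiplicity near one, she can expect about one monocyte in three and very few lymphocytes.

Mocks should be blank, but they cannot reveal free-floating viral RNA. Appreciable counts in the exposed samples' empty droplets or lymphocytes would call for a stricter cutoff. New primers are justified only if signal remains weak despite independent evidence of infection.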